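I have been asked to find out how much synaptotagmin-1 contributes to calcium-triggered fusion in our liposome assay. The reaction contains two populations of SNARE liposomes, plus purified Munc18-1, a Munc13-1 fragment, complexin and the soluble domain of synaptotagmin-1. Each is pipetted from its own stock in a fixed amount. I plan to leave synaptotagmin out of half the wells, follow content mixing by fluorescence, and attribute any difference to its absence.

Every protein in these wells gets there through my pipette. Nothing is being transcribed or translated, so leaving out one component cannot turn down the supply of another.

I would think differently about several days of RNAi in a neuron. In fly larval motor neurons, knocking down Rbp also takes away about half the unc-13 message and most of the Unc-13A at active zones. With that sort of experiment I would measure the nearest partners, as RNA and as protein, before crediting the target. Here their amounts are set by the recipe. If synaptotagmin's absence changes how the others bind or assemble, that is part of the effect I am trying to measure. So a standard omission experiment will do.

1. I will prepare one master mix of the shared soluble components and use the same liposome batches across conditions.
2. I will split the mix, adding synaptotagmin to one half and an equal volume of its storage buffer to the other, so that salt and glycerol match.
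3. Each condition will get wells without calcium and wells with protein-free liposomes. I will also run a leakage control, so that escaping dye is not scored as fusion.
4. After equal incubation at the same temperature, I will record a baseline, inject calcium and follow the signal. Detergent at the end will give the maximum.
5. I will normalize each trace as (F − F0)/(Fmax − F0), then compare initial rates and the extent at a time chosen in advance.
6. I will repeat this with independent protein and liposome preparations, treating the preparation as the replicate, and give the paired difference with its confidence interval.

I am going ahead as planned, and I will report that difference as the effect of omitting synaptotagmin from this reaction.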